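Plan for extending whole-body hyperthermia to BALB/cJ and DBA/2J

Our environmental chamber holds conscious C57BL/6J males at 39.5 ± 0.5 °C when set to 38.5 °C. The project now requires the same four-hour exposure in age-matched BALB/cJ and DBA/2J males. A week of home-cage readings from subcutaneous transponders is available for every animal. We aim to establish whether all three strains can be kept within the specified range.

Chamber temperature will be determined separately for each added strain, approaching from below. Strains can differ by around 5 °C in the air temperature they require, so even 37.5 °C could cause overheating. Home-cage readings will not guide the choice, because a strain that rests cool can still overshoot.

Three mice per added strain will begin at 33.5 °C. This value suits C58/J and is only a cautious starting point for these strains, whose requirements we do not know. Temperatures will be logged every five minutes to a plateau and at least every twenty minutes thereafter. A plateau under target permits an increase of 0.5–1 °C, while any reading nearing 40 °C requires a decrease. Under rules agreed with the veterinarian, mice showing distress or reaching 40.5 °C will be taken out and cooled.

We will plot each animal separately, since a mean can hide an overheated mouse. Success requires every trace to remain in range across the four-hour hold. Each strain's final setting will be reported and applies only to the conditions tested.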